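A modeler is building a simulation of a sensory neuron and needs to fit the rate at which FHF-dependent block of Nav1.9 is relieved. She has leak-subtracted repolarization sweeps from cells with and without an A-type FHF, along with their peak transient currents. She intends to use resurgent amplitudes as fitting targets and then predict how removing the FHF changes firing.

The usual target, the largest delayed current, can attribute FHF-independent gating to unblocking. Once the tail fades, current equals R(t) + W(t). Resurgence, R, peaks around 2 ms and decays. W, probably window current, accumulates over tens of milliseconds and stays, with or without FHF.

Early current therefore approximates R, late current approximates W, and their difference understates R by W's subsequent growth. It follows that she should fit the early maximum, taken between control tail decay and W's rise and divided by peak transient current, without subtracting the plateau. W needs its own fitting target.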